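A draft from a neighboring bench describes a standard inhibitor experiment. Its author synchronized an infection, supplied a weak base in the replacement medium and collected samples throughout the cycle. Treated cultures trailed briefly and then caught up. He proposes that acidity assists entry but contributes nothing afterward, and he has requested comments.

The claim about later steps goes beyond the data. There are many sampling times here, but only one treatment time. Cultures exposed all along may finish normally, whereas cultures first exposed while virus is increasing exponentially may make much less RNA and very few capsids. This behavior is thinly documented and unexplained, but the present design cannot exclude it.

Please use the untreated curve to choose five starting points: directly after adsorption, ahead of the exponential segment, at its center, at its finish and once output is level. Add more if gaps near that segment exceed about a sixth of the cycle. Give each its own culture and mock-treated partner, end them all together, and tabulate log10(treated/control) for infectivity and RNA.

Values near zero throughout, with proof that vesicles were neutralized, would justify the claim. A trough would call for pH measurements and a mechanistically different inhibitor. The entry proposal needs its own test, using cold binding, brief warming with drug and washout.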